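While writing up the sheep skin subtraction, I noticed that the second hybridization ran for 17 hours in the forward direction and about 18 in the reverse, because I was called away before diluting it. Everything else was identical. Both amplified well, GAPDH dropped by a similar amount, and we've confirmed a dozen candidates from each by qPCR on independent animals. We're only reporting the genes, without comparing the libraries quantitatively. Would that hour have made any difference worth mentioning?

No, that hour won't have made a difference worth discussing. The second hybridization is an overnight step, and 17 and 18 hours are both normal. The extra hour adds only about 6% to the incubation, far less than the usual variation from pipetting and PCR. Similar GAPDH depletion shows that both subtractions worked, and your reported genes are supported by qPCR in independent animals.

In the methods, just write "The second hybridization was carried out for 17 to 18 h" and keep the exact times in your notebook. There is nothing to repeat or caveat, so carry on with the write-up.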